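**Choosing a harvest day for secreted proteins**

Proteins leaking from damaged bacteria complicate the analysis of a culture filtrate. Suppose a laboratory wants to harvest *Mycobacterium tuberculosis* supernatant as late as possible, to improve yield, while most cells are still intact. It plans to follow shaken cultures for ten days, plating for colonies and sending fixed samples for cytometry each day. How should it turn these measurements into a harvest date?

The date depends on recognising when the culture leaves its healthy baseline. When stained with calcein violet-AM and Sytox green and then fixed, young chemostat-derived H37Rv in shaken CMM Mod2 reads about 90–95% calcein-only. After about four days this fraction falls, mainly because cells become double-positive. The shift starts while colony counts are still climbing, so harvesting at the colony peak would overlook it. Excusing a poor early reading as an effect of the waxy envelope would also set the standard too low. For other strains and media, use these figures as provisional expectations.

1. Prepare unstained, single-stained and heat-killed controls, together with a young untreated culture.
2. Dissolve a fresh aliquot of calcein violet-AM (Invitrogen C34858) in 25 µl DMSO. Combine 0.5 µl with 100 µl of culture and 1 µl of 20 µM Sytox green. Keep the mixture dark at 37°C for 1 hour. Calcein reports esterase activity, and Sytox reports compromised membranes.
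3. Centrifuge at 2,885 × g for 2 minutes, then fix for 30 minutes in HBSS containing 4% formaldehyde. Samples leave containment only under locally validated inactivation rules.
4. Acquire 10,000 events, gating on scatter. Use 405 nm excitation with a 450/50 filter for calcein, and 488 nm with 530/40 for Sytox.
5. Place the calcein threshold using unstained cells. Fit the live region's Sytox edge around stained young cells and the dead region around stained heat-killed cells. Retain these gates as the culture ages.
6. In a different culture system, or with a low baseline, confirm that young cells, killed cells and a 1:1 mixture give about 90%, almost none and about half live. Trace any failure through gating, culture age, dye freshness and clumping.

Plot the calcein-only percentage by day. Book the harvest provisionally for day four, and set the final date to the last day before that percentage begins its sustained fall.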